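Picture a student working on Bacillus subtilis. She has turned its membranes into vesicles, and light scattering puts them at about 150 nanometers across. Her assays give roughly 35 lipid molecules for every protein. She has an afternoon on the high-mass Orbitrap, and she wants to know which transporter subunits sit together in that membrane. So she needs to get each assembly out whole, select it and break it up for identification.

Thirty-five lipids per protein is the number an experienced spectrometrist would circle. A synthetic liposome can have a thousand, and that is the sort of sample strong superchargers like glycerol carbonate are used for. Why borrow that recipe when she has so little lipid to shed? It also overlooks her other problem. Crowded vesicles stick together, and she needs a steady spray for about two thousand microscans per fragmentation spectrum.

So she adds the very thing we taught you to remove: plain glycerol, five percent by volume. It supercharges gently, enough to help free complexes in the source, and it keeps membranes stable. The rest is 500 millimolar ammonium acetate and about 300 micrograms of protein per milliliter. She starts desolvation near minus 160 volts and leaves the collision cell at about five.

Now, the lipid reasoning is sensible but unproven, and five percent is only a starting value. She should spray one portion with glycerol and one without, changing nothing else. Which resolves more complexes, and which keeps going to the end?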